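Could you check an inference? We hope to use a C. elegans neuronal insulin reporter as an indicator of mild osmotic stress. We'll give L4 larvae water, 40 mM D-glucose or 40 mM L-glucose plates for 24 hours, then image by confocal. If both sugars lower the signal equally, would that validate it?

You would be assigning everything your control does to the one property you chose it for. Any further activity then passes for background. In disinfection tests, uncoated plastic can remove bacteria on its own, probably by adhesion, while plastic with a light-activated coating removes few in darkness, so using the bare surface as the blank robs the coating of credit.

Here L-glucose is the busy blank. It retains glucose's reactivity and lowers this reporter, while equimolar sorbitol doesn't. You'd be crediting osmolarity with a glucose response, and adopting the wrong indicator.

So equal effects wouldn't validate it. L-glucose tests the need for metabolism, and is insufficient as your osmotic control. Include 40 mM sorbitol in the first run and compare both glucoses directly with it. Call the response osmotic only if all three act alike, and expect instead that sorbitol will stay near water.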